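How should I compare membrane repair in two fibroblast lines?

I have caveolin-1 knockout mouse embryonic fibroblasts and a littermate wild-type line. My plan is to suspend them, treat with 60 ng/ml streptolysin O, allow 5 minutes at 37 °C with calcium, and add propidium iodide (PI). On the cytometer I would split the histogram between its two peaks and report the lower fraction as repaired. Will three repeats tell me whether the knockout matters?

Best answer: Repeats could give you the same misleading tie three times. With mild toxin and 5 minutes of recovery, these knockouts can have about as many bright cells as wild type while their dim peak moves right. A gate in the valley calls that whole displaced peak repaired.

Above all, add doses, since stronger wounding exposes differences that a gentle dose misses. Try 0, 60, 120, 200 and 300 ng/ml. Bind for 5 minutes on ice, warm with calcium for either 1 or 5 minutes, and chill. Stain with 50 μg/ml PI for 5 minutes and collect at least 10,000 cells. Before interpreting repair, make sure the lines match in untreated staining and in calcium-free wounding at a nonsaturating dose.

Labs get different results here, so overlay your histograms and score every file twice, at the valley and at the upper edge of the untreated population. If displaced cells slip under the valley gate, try the tighter one first. Keep it, or the shorter recovery, if it repeatedly uncovers a gap that your original settings hide.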